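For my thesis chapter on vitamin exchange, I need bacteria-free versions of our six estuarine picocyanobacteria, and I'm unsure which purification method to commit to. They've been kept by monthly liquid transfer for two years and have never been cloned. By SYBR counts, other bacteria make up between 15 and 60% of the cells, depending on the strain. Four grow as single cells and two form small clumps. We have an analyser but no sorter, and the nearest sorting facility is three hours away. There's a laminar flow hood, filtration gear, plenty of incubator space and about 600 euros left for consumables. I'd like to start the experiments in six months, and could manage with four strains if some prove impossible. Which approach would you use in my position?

I'd use filtration followed by dilution to extinction on all six, with filter plating alongside. Both should fit your budget. First make a few quick transfers to bring other bacteria below 50%, ideally 10%.

- Filter exponentially growing cultures gently through 2 or 3 µm polycarbonate to remove aggregates, then count on the analyser.
- Dilute into sterile medium with about 100 µM ammonium, vitamins including B12, and 1 mM pyruvate to scavenge the peroxide that kills lone cells.
- Set up one 96-well plate each at 0.5, 2 and 10 cells per well for each strain. Seal and incubate at 10 to 20 µmol photons/m²/s for four to eight weeks.
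- Lone cells often need live helper bacteria, so also pour medium with 0.3% low-melting agarose, 1 mM sulfite, 6 mM bicarbonate and 100,000 cells/mL of a heterotroph from your cultures. Overlay a 0.2 µm polyethersulfone filter, spot 10 µL drops averaging one to five cyanobacteria, dry completely and incubate likewise. Chemicals cross the filter, but bacteria can't swim to colonies as they can in pour plates. Success varies by strain, so try another helper if undiluted control spots don't grow within two weeks.
- Expand about ten coloured wells or colonies per strain, favouring the most dilute plates.
- Check purity by SYBR staining and in both rich and dilute broths held for three weeks.

That leaves time for a second round. The two clumping strains probably carry attached bacteria, so vortex or briefly sonicate them before filtering. If fewer than four strains are clean by month three, book a day on the sorter. Keep antibiotics as a last resort, since they often kill the cyanobacteria too.

Keep the parent cultures going, and cryopreserve clean clones promptly.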